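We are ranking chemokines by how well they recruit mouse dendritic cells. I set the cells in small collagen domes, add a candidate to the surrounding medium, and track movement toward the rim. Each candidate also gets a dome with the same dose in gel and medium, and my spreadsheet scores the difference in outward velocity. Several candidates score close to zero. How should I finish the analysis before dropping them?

Your tracks arise from cells sensing free chemokine, which may differ from what you added. Collagen might adsorb some, leaving an outward gradient even in equally dosed domes, so your subtraction could erase weak recruitment. Rescore each candidate as outward velocity with chemokine in the medium alone, minus that in chemokine-free domes, which should be near zero. Confirm that dosing only the gel gives inward movement. Use equally dosed domes for the speed gain over untreated cells. Evidence for residual drift is sparse and adsorption is unproven, so report each candidate's equal-dose drift separately.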